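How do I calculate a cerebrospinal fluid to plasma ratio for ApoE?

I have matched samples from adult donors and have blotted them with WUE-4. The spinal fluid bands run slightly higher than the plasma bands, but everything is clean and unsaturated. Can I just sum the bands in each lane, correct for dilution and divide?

Remove the sialic acids first. Spinal fluid ApoE is generally more sialylated than plasma ApoE, and WUE-4 under-detects sialylated forms even after SDS-PAGE, so summing bands could leave your ratio too low. Before adding SDS, incubate matched aliquots of both fluids with neuraminidase or buffer for an hour at 37°C. Blot them together, confirm that more enzyme adds no signal, and divide the dilution-corrected, digested values, keeping within the linear range. The evidence comes from cultured liver cells, so compare digested with mock lanes to see how much your fluids are affected.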